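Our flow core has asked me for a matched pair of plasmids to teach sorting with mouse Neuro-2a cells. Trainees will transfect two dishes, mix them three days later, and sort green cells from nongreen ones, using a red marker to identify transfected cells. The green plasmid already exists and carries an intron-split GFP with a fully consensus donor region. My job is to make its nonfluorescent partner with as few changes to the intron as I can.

I will change both of the intron's first two bases. Changing just one is tempting, but it would probably put much of the supposedly dark dish inside the green sort gate. Consensus neighbors seem to keep a singly mutated donor usable, and high plasmid load likely makes up for lost efficiency. One donor change plus a disrupted flank should also work.

Support for this is narrow, and my intron and cells may behave differently. Before the class, I'll transfect each plasmid separately and confirm that the double mutant overlaps the red-only control.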